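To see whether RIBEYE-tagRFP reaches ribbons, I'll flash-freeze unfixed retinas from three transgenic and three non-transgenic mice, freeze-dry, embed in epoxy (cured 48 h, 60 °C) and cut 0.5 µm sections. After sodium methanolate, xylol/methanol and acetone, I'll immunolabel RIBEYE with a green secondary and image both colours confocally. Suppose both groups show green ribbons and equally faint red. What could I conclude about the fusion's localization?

The two colours depend on different things surviving. Green requires only an epitope that an antibody can recognize after the resin is removed. Red requires an intact tagRFP barrel holding a chemically intact chromophore. Good immunolabelling therefore says little about whether the tag can still fluoresce.

Freeze-drying alone might spare some fluorescence, but the tissue then spends two days at 60 °C in reactive, water-free epoxy, which usually quenches most fluorescent protein signal. Sodium methanolate follows, a base strong enough to break down cured resin, and then denaturing solvents. A partial loss might be tolerable at a structure as densely packed as a ribbon, but this sequence is likely to cause nearly complete loss, with little remaining in a 0.5 µm section. Equally faint red in mice that have no tagRFP identifies the signal as background.

The green channel cannot fill the gap. The antibody recognizes endogenous RIBEYE, so ribbons will be green whether or not the fusion is incorporated, as the non-transgenic retinas show.

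Nothing could be concluded about the fusion's localization, because this result is expected even if it reaches ribbons perfectly. The remedy is to label the same sections with an antibody validated against tagRFP, preferably one that recognizes denatured protein, using a far-red secondary and the non-transgenic controls. Alternatively, native red fluorescence can be imaged in fresh retina or lightly fixed cryosections. A retinal blot should confirm that full-length fusion is expressed before any absence from ribbons is interpreted as failed targeting.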